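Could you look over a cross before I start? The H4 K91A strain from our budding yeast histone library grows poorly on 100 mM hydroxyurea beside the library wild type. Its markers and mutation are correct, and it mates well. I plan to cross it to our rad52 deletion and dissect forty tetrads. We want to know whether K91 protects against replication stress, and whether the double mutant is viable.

A library phenotype comes from the substitution plus whatever the stock acquired during construction and propagation. That can include secondary mutations or a doubled genome. A diploidized stock keeps its markers and still mates, but your cross would yield a triploid whose dead spores could resemble synthetic lethality.

Before crossing, measure DNA content by flow cytometry beside known haploids and diploids.

Even if the stock is haploid, remake K91A, because strong phenotypes can vanish or worsen on rebuilding. Transform the marked cassette into a fresh haploid with one H3-H4 locus replaced by a different marker and the other intact. Select the incoming marker, screen for loss of the resident one, and confirm by flanking PCR and sequencing. Then cross in the second locus deletion. Build the wild type identically, check ploidy, and freeze promptly.

Spot several independent isolates with and without hydroxyurea, and use these for the rad52 cross. Credit K91A if sensitivity recurs and segregates with it. Until then, report only that the library strain is sensitive.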